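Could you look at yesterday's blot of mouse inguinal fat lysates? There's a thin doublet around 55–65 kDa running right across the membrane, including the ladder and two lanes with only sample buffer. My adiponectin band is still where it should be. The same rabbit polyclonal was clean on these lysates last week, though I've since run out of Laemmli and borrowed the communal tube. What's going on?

That is almost certainly keratin, and the communal Laemmli is the likeliest source. Skin keratins run at about 55 to 65 kDa, and many rabbit polyclonals contain antibodies that recognize them. A doublet in buffer-only lanes cannot be coming from your lysates, and the same antibody was clean before you changed tubes.

The ladder is the one detail to check. If you diluted it or topped it up with that Laemmli, everything fits. If it went in neat, or the doublet continues unbroken between the lanes, suspect keratin in the running buffer, wells or gel solutions too, since that enters across the whole width of the gel.

For the next run, make fresh Laemmli with fresh DTT or mercaptoethanol, as the reducing agent stock can itself be contaminated. Use new running buffer, wash the plates, comb and tank with gloves on, and flush the wells before loading. Go back to the original lysates, because anything already mixed with the communal buffer will keep the bands.

To confirm the source, run communal and fresh buffer alone, with an empty lane between them. A doublet only in the communal lane settles it, while a line across everything points to the gel or running buffer. If it persists, try a precast gel with buffer made from a different water source. A monoclonal adiponectin antibody is the fallback.

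Yesterday's blot should still be usable, since reduced adiponectin runs near 30 kDa, well clear of the doublet. Just avoid normalizing to tubulin on that membrane, as it sits too close. Freeze your new Laemmli in small aliquots, and warn the others if the shared tube is guilty.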